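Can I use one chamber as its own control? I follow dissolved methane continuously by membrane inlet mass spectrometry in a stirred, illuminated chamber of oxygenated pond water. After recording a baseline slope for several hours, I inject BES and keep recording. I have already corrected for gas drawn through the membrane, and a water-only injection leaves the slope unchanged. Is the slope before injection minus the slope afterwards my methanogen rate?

No, because the injection can do two things at once. BES suppresses methanogens, and in illuminated, oxygenated water it can also accelerate methane production, even where no methanogen activity is detectable. Your spectrometer sees the sum:

slope before − slope after = fraction inhibited × methanogen rate − stimulated production

A trace that runs straight through the injection could therefore contain real inhibition balanced by stimulation. A downward bend could understate methanogenesis. Your water blank cannot reveal this, since it contains no BES.

The most useful addition is an independent measure of methanogens. Filter some starting water, then filter final samples from both the dosed chamber and a parallel undosed one. Quantify mcrA genes and transcripts, with known detection limits. If a sensitive assay finds nothing in undosed water, methanogens are probably minor. Transcripts plus a downward bend indicate that they participate, without telling you how much.

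Test for slope changes in both directions, and repeat with water from different days, since the stimulation is too variable to calibrate away. Until you have the molecular data, label your quantity "net response to BES".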